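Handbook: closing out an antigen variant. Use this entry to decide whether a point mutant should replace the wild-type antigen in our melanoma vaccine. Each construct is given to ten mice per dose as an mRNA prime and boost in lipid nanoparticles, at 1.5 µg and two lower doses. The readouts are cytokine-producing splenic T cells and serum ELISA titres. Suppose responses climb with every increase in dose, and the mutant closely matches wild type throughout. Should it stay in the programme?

1. Identify the format that produced the result, because it determines how to read a tie. In mice, a variant that matches wild type in an adenoviral vector can still induce stronger responses as mRNA or adjuvanted protein. These animals receive mRNA, so neither heavy antigen output from adenovirus-transduced cells nor adenovirus's innate stimulation can be hiding a difference. They also receive a boost, and their responses are still rising with dose. Read the comparison at face value.

2. Calculate one value per mouse for each readout. Subtract the unstimulated background from the frequency of IFN-γ/TNF-α double-positive T cells after peptide stimulation, so that the value reflects recognition of the antigen. Average replicate wells, since the animal is the independent unit. Log-transform the titres, which vary by multiples.

3. Compare mutant with wild type at matching doses. Fit each readout with construct and dose as factors, so that the effect of giving more mRNA is kept apart from the effect of the mutation.

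4. Report each difference with its confidence interval, alongside the smallest gain that would justify changing antigen. This is the usual basis for calling a close match, and it tells later readers how much improvement the data exclude.

5. Apply the ordinary selection rule. A replacement has to improve on the existing antigen to earn further animals and production work. A mutant that closely tracks wild type on both readouts, over a responsive dose range, has not done so.

6. File the analysis with the format, doses and schedule, so that the grounds for the choice are easy to find. Mark the mutant as showing no useful advantage, remove it from the active list, and continue with wild-type mRNA.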